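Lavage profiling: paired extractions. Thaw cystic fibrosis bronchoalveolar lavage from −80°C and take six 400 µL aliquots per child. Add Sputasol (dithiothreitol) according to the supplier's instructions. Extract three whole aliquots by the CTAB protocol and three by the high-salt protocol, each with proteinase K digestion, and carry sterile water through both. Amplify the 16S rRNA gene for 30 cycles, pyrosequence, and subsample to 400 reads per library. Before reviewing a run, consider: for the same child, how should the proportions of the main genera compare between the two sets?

Your reads will reflect each genus's share of the amplifiable 16S copies recovered, so the two sets will diverge only if the methods recover genera differently or add DNA of their own. Dithiothreitol could affect which cells are released or damaged, but it mainly loosens mucus by reducing disulphide bonds, and both sets receive it. You are also extracting whole aliquots, so DNA from cells that lyse early is not discarded with a supernatant. It would need a strong interaction with one extraction chemistry to separate the sets, which is unlikely.

Lysis itself is a more plausible source of difference. Staphylococcus and other Gram-positive organisms resist detergent and proteinase K more than Pseudomonas or Haemophilus do. However, both protocols rely on broadly similar lysis and differ mostly in cleanup, so much of that bias should be shared. Even a twofold difference in relative recovery would move a genus from 80% to about 67%, leaving it dominant, although closely matched genera could swap places.

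The other source of signal is reagent DNA. A lavage containing almost no bacteria could still yield a library after 30 cycles, and its profile would follow the extraction method and resemble the corresponding water control. This matters when contaminant templates approach the number of true ones. That is unlikely in an infected cystic fibrosis airway, though possible in a child with a very low bacterial load, and your blanks should reveal it.

For the same child, I would expect the same main genera in broadly similar proportions with both methods, with modest method-related shifts that are generally smaller than the differences between children. At 400 reads, sampling alone gives roughly five percentage points either way for a genus near 50%, and genera around 1% will appear inconsistently. Agreement would show that the methods are comparable, although both could still underrepresent tough-walled organisms.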